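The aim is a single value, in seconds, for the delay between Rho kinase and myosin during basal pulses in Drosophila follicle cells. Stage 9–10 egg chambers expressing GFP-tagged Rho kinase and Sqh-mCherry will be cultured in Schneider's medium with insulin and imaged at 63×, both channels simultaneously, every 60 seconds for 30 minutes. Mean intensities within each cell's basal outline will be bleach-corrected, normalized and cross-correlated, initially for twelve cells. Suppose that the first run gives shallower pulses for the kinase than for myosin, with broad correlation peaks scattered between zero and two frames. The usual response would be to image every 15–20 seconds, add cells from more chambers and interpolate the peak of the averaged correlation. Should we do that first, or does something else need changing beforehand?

Cross-correlation responds to any fluctuation the channels share, so the concern is whether something other than recruitment is positioning the peak. More frames and cells would only make such a bias more precise.

Simultaneous acquisition allows GFP emission into the red channel, which would pull the delay toward zero. However, shallow kinase pulses are unlikely to dominate deeper myosin pulses unless GFP is much brighter, and mCherry emits almost nothing in a normal green window. Focal movement could also brighten both channels together, but slow drift is largely removed by detrending, and jolts would tend to give a narrow peak at zero, unlike the broad peaks extending to two frames.

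Contraction could raise mean intensity by packing existing cortical protein into a smaller outline, imitating a shallow kinase pulse. Yet basal area changes are modest, and contraction accompanies or follows myosin accumulation. A kinase signal produced that way would coincide with myosin or trail it, so it could shorten a real lead but would not readily create one. Fluorophore maturation is irrelevant because these pulses redistribute protein that is already fluorescent.

The pilot needs no such explanation. Basal pulses typically recur every five to ten minutes, and smooth oscillations inherently give broad correlation peaks. A delay near one minute, sampled once a minute with one noisy channel, would readily scatter between zero and two frames. Shallower kinase pulses are also reasonable for an enzyme that activates many myosin molecules, and amplitude alone does not shift a normalized correlation.

The usual response is therefore the right first step, with fairly high confidence. Image every 15 to 20 seconds, add chambers, interpolate the averaged peak and report the delay with an interval obtained by resampling chambers. Including one GFP-only chamber at the same settings will cheaply bound the leakage, and nothing needs redesigning beforehand.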